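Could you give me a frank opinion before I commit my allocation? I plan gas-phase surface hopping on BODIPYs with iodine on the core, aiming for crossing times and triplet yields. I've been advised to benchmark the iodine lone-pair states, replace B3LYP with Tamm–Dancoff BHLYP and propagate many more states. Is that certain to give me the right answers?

It will fix most of the error in the lone-pair energies, but better crossing times and yields have not been established.

The reason to switch is solid. In these dyes B3LYP places the iodine (n,π*) states over 1 eV too low, owing to their charge-transfer character, even though its bright singlets are good. Together with the C–I σ* states, they supply the strong spin–orbit coupling.

Obtain a dispersion-corrected B3LYP/dhf-TZVP geometry with an iodine pseudopotential. Run ADC(2), M06-2X and Tamm–Dancoff BHLYP for ten excited states of each spin, align them by orbital character, and compare energies and couplings. Expect BHLYP to give a worse S1 than B3LYP, and accept that trade.

Whether the high states need propagating is unsettled. Upper triplets fill as quickly as lower ones in diiodinated BODIPY simulations with artificially amplified coupling, whereas real crossing may run mainly through low states that borrow coupling as the ring bends. That borrowing also depends on the iodine states' energies, so placing them properly helps on either route. Commit the allocation to Tamm–Dancoff BHLYP-D3 with S0–S6 and T1–T10.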